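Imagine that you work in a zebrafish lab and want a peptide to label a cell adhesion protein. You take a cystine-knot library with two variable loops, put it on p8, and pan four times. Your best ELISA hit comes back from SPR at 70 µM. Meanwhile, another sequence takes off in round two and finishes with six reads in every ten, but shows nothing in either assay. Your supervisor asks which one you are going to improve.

Tell your supervisor both. It is tempting to call that abundant clone a fast grower, but panning gave it avidity, round after round, and your assays may simply be too insensitive. It could even make the better parent. We have little evidence on how often that happens, so you test it.

First, titrate the phage to get a signal and try blocking it with your known peptide. Blocking points to the same site, though failure doesn't rule out another. Second, put NNK at each non-cysteine position, one at a time, and pan the pool twice. Take each residue's change in frequency. Divide gains by one minus the starting frequency, and losses by the starting frequency. If recovery and preferences are the same without target, let the clone go.

Now, where can more affinity come from? Look at the loops you never varied. Randomize each completely in its own library, hold the original two fixed, and stay on p8, because you still need avidity. Continue on p3 only once improved clones beat twice ELISA background there, and confirm folded synthetic descendants by SPR.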